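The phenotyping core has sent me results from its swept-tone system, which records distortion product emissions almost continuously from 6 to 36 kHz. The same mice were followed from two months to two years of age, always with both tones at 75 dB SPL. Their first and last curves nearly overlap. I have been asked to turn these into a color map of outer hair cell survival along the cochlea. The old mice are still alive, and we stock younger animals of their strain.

Every sweep used loud tones, which may draw contributions from cells basal to the nominal place. Fine frequency spacing doesn't fix that, and scattered survivors might sustain the signal anyway. Aged mice can have nearly unchanged emissions where only a quarter to a half of the outer hair cells remain, especially toward the apex. Those proportions come from one strain's males and give me no way to convert decibels into cells.

I'll add quieter sweeps to look for hidden deficits, but the colors must come from counts. I need the recorded cochleae plus young and intermediate ones, prepared as whole mounts with phalloidin and myosin VI labeling. Working from the apex to the base, I'll note distances and count each hair cell type per 100 micrometers, adding fields in irregular stretches. Each color will represent 100 × old outer hair cell density / mean young density at that location.

The sweeps get their own panel. Wherever the panels disagree, I'll recheck the place assignment and surrounding tissue, then let verified counts stand.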